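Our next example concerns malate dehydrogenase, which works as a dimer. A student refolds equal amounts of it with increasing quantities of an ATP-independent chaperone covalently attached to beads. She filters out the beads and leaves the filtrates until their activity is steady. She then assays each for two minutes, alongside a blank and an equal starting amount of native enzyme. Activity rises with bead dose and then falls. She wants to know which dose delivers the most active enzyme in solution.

Use the initial rates, just as you would in a routine enzyme assay. Fit the early straight portion of each trace, subtract the blank slope, divide by the blank-corrected native slope, and multiply by one hundred. The dose with the highest percentage is the one she wants.

You may remember that chaperone titrations sometimes need more care. When a soluble chaperone travels into the cuvette with nearly folded subunits, it can bind them again and again, holding up their assembly. The trace bends upward, sometimes for over ten minutes, and the delay grows with the dose. There you would keep recording and use the steepest linear stretch.

Now ask where this student's chaperone is. It stayed on the filter, attached to the beads. The released subunits then had time to pair up before she measured anything, so nothing in her cuvette is holding them apart. Some protein may have left with the beads, but that is a real loss from her preparation, and a longer assay cannot bring it back. Her two-minute traces answer her question.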